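A separation can send part of an analyte somewhere that nobody samples.

When a labelled membrane complex is partly digested and spun through a gradient, a strongly labelled piece can stay near the top, possibly loosened by detergent. The main peak looks normal, yet analysing it alone undercounts that piece.

When rhamnolipids, which are bacterial surfactants, are shaken into solvent at an unsuitable pH, a layer forms between the liquids. Its proteins probably trap product, so the solvent holds much less than the water has lost.

**Exercise**

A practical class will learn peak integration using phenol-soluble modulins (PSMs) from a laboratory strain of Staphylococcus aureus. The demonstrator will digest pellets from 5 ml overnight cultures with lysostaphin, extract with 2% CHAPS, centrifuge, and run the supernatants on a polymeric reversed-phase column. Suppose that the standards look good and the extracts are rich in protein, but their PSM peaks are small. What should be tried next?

**Solution**

Only one product of the spin is examined, and good recovery of bulk material says little about a component that travels differently. Abundant protein offers the same false comfort as the normal gradient peak. The debris may resemble the middle layer, with released proteins or lipids holding the peptides, although this is unproven. The demonstrator could wrongly blame the culture or incomplete digestion.

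No pH adjustment is known to help here. What is known, from one strain, is that lysis before CHAPS extraction gives less PSM than washing whole cells. Next, therefore, vortex a fresh, undigested pellet in 300 µl of 6 M guanidine hydrochloride or 2% CHAPS for 10 minutes. Centrifuge for 5 minutes at about 20,000g and work up the supernatant. Have the class record the peaks as surface PSM, since neither extract measures everything associated with the cells.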